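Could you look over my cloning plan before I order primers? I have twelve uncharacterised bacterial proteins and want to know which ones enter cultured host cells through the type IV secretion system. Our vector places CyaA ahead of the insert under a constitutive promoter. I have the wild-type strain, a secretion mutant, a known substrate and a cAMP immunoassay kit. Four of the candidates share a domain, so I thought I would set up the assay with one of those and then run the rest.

Order primers to make every candidate in two forms, CyaA–candidate and candidate–CyaA, giving twenty-four constructs. Your vector leaves the usual C-terminal signal free, yet certain substrates are delivered well only when the reporter follows the protein. You could miss those despite excellent expression. Do not let your pilot protein choose the layout for its three relatives, since a common domain does not guarantee a common preference.

Use one promoter and backbone throughout, with a stop codon only at the end of each fusion. Add CyaA alone and your known substrate in its validated orientation. Confirm expression, then assay everything in both strains, setting background from unexposed cells and the reporter-only control.

Score the two forms separately. If either repeatedly exceeds background and falls clearly in the mutant, you have evidence of secretion-dependent delivery. If one is negative and its partner is still unbuilt, the candidate is inconclusive. If both are expressed and negative while the controls work, report "translocation not detected", with orientations and sampling times. How often one layout misses a substrate is unknown, but your pairs will show whether it matters for these twelve.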